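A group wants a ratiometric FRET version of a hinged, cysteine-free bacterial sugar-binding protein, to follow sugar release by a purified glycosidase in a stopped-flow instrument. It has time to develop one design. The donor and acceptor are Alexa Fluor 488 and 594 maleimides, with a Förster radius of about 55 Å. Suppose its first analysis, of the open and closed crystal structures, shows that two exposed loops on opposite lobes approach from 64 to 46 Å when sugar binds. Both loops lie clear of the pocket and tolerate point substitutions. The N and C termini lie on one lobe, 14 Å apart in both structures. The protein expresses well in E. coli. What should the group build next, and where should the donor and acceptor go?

The termini sit on the same lobe and stay 14 Å apart, so labels there would report essentially nothing about closure. The loops move from 64 to 46 Å, which straddles the 55 Å Förster radius. The sixth-power dependence gives transfer efficiencies of about 0.29 open and 0.75 closed. Dye linkers will blur those distances and probably shrink the difference, but there is plenty to spare.

The protein has no cysteines, so one substitution in each loop gives exactly two reactive sites. Both dyes are maleimides, however, and I cannot direct each to its own loop. Random labelling should give roughly half mixed pairs, with the remainder carrying two donors or two acceptors. Does that justify orthogonal chemistry? The two mixed arrangements span the same distance, and the other species mostly add constant background. In an ensemble measurement that reduces the ratio change without removing it, so an unnatural amino acid would add work for little gain.

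Interference with binding seems unlikely, since both loops tolerate substitution and lie clear of the pocket. The dyes are too far apart for contact quenching, and flexible linkers on exposed loops should keep orientation effects modest. Disulfide formation is handled by ordinary reduction before labelling.

The remaining concern is whether the signal follows the glycosidase or the sensor itself. Proteins of this kind usually bind within milliseconds at micromolar concentrations, but the structures cannot establish that rate, or show whether the uncleaved substrate also binds.

I would build the double-cysteine mutant, with one cysteine at an outward-facing position in each loop, then reduce it, desalt it, label with an equimolar mixture of the two dyes and remove free dye. Either dye can occupy either loop. My two checks would be a sugar titration in the presence of substrate, to calibrate the ratio, and a direct stopped-flow mix with sugar, to confirm that the response outruns the enzyme. I am confident of a usable signal, though I expect it to be smaller than the ideal calculation suggests.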